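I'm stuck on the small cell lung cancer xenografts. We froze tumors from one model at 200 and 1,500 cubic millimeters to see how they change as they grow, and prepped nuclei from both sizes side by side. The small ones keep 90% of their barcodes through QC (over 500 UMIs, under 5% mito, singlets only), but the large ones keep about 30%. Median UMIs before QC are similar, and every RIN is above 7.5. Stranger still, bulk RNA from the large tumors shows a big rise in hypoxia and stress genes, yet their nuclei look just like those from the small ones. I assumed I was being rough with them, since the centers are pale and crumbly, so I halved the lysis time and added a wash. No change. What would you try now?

I'd look at the discarded 70% before doing another prep. My bet is that the pale centers are necrotic, and the 5% mito cutoff is removing the hypoxic and dying cells along with the debris. Tissue dying inside a tumor can give high mito fractions despite a good RIN. That leaves the healthy rim, which resembles a small tumor, while bulk RNA samples everything.

Count the failures for each filter separately. If mito dominates, correct ambient RNA and raise the cutoff for both sizes to about 50%, as a rough starting point. Recluster with mito percentage regressed out, subcluster any high-mito group, and score hypoxia genes such as CA9, VEGFA, NDRG1 and BNIP3. Keep groups with adequate counts, intronic reads and clear lineage markers or tumor copy number changes. Low-complexity groups with no lineage are debris and should stay out. Use a combined human and mouse reference, since host cells could contribute to the bulk signal. Stain sections for cleaved caspase-3 to check that the death happened in the tumor, and compare sizes with and without the rescued nuclei.

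If you find only debris, the hypoxic nuclei were probably lost during prep or missing from the piece you used. Split a large tumor on dry ice into rim, border and core, and take nuclei and bulk RNA from each. Clean the nuclei by DAPI sorting or an iodixanol cushion, since washing pellets debris along with them.

If they still don't appear, stain sections with H&E and for CA9 to locate the viable hypoxic band, then profile it spatially.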